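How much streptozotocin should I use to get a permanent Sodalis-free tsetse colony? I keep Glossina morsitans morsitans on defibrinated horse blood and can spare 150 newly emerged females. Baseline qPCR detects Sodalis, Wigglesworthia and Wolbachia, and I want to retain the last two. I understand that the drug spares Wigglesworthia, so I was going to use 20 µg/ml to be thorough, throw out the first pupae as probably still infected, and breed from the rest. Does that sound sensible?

Use 0.5 µg/ml continuously, and keep those first pupae. With your plan, they would probably be the only ones you ever got.

Between 2.5 and 20 µg/ml, the ovaries waste away and females stop depositing after the first gonotrophic cycle. Wigglesworthia does survive at its usual density, which suggests that the drug harms the fly itself. You could therefore have perfect symbiont results and a sterile cage. The much smaller dose keeps females productive and still gives young without Sodalis.

Here is the whole procedure.

1. Set aside untreated controls. Give the others 0.5 µg/ml in every blood meal from emergence, approximately every 48 hours. Skip injections, which alone remove only about half the Sodalis and are unnecessary with feeding.
2. Introduce males when the females are three to four days old, and carry on dosing through pregnancy.
3. For each cycle, divide larvae deposited by surviving females and compare with the controls. Follow at least two cycles, because one larva says little about future fertility. Should deposition cease, inspect the ovaries and quantify Wigglesworthia. Atrophy with normal density suggests toxicity, while depletion suggests symbiont loss.
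4. Collect all pupae into containers marked by cycle, and let the test results pick your founders.
5. Judge clearance in the offspring. Run qPCR for a single-copy Sodalis gene such as exochitinase, and culture under microaerophilic conditions, with untreated flies as positive controls for both.
6. Divide Wigglesworthia and Wolbachia genome copies separately by host genome copies, and compare with age-matched untreated flies.
7. Mate cleared offspring with each other and withdraw the antibiotic. Confirm that the following generation is negative, then sample the colony every two weeks.

This guidance derives from one colony of your subspecies on horse blood, and neither the minimum effective dose nor the point where toxicity begins is known. If you change species or blood, try a narrow range around 0.5 µg/ml, take the lowest dose that combines clearance with lasting fecundity, and plan cage numbers from the yield you observe.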